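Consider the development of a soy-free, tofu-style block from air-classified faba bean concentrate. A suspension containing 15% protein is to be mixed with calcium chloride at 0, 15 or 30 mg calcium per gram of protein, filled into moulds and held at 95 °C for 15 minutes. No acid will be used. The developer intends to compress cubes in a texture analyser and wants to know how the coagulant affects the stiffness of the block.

Compression alone will give a misleading answer. In this kind of faba gel, calcium lowers hardness, yet the storage modulus, G′, shows no clear change. Hardness describes a heavily deformed cube, in which voids concentrate stress, whereas G′ describes one that is barely disturbed.

Prepare replicate portions of each formulation from a single batch and cook them alike. Measure G′ on a rheometer within the linear strain range, keeping to one frequency, such as 1 rad/s. Compress matching cubes, and photograph a cut face of each block. Expect larger voids at the highest calcium level than in the plain gel. These may come from trapped air, but calcium could also produce a porous, brittle network, so they are no reason to dismiss the softness.

Then set the two measurements side by side. Where hardness drops and G′ holds or rises, hardness is not following small-strain stiffness. Describe that block as having lower hardness, and reserve "less stiff" for one whose measured G′ has fallen.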